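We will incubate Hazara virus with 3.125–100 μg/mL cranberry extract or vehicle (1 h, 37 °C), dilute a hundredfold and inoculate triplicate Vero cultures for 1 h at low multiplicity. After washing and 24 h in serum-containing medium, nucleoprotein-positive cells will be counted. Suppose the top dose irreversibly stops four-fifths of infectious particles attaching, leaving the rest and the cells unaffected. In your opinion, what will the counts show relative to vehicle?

A cell scores as positive only after attachment, entry, replication and nucleoprotein synthesis, so an effect on any later step could in principle look like reduced attachment. For that to distort your result, the extract would have to impair the cells or the particles that still attach. You have supposed that both are unaffected, and the design limits cellular exposure anyway: the hundredfold dilution leaves at most 1 μg/mL, which is washed off after an hour. The later steps should therefore be equally efficient in both groups. Because the block is irreversible, dilution will not restore the disabled particles either.

The other question is whether counts remain proportional to the infectious input. At low multiplicity, few cells receive more than one infectious particle. At an illustrative multiplicity of 0.1, about 9.5% of vehicle cells and 2.0% of treated cells would initially be infected, a ratio of about 21%. Some secondary spread may occur by 24 hours in liquid medium, but each initial infection should multiply by a similar factor in both groups. Spread would appreciably narrow the difference only if the vehicle cultures began running out of uninfected cells, which is unlikely with a low input over one day and would be obvious in the images.

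I would expect the top dose to give about 20% of the vehicle count, a fivefold reduction, with the remaining positive cells staining about as brightly as controls. Lower doses should give counts between that level and 100%, although the shape of the curve cannot be predicted from the top dose alone. In your scenario the reduction faithfully reflects lost attachment. If the mechanism were unknown, the same counts would show reduced particle infectivity, and a binding assay at 4 °C would be needed to assign it specifically to attachment.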